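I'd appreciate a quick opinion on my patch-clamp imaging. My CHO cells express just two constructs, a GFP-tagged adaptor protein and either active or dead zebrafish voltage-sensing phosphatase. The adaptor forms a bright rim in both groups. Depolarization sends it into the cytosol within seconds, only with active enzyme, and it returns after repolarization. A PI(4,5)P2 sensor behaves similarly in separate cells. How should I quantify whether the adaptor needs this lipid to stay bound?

The natural first choice is to normalize each cell to its prepulse signal and compare active with dead enzyme, and that is right here. It can mislead in rapamycin experiments, where a Lyn11-FRB anchor may displace protein in both groups before recording begins. Your cells contain no such anchor, and your adaptor starts strongly localized.

Calculate 100 × M/(M + C) from mean membrane and cytosolic intensities, divide by the prepulse average, and compare the declines. Reversible release specific to active enzyme supports a PI(4,5)P2 requirement for retention.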